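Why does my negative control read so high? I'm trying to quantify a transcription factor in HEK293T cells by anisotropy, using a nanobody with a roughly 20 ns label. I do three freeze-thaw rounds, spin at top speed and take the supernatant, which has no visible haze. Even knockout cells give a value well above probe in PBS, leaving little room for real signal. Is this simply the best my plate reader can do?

Most people would spin harder or adjust the optics, but your first suspects are dissolved DNA and RNA. They stay in clear supernatant and can slow your probe, imitating binding. Blank subtraction won't win back that range.

Add Benzonase to the lysate with 5 mM MgCl2 and no EDTA, try 90 minutes at 37 °C, then spin. Compare knockout lysate incubated with and without enzyme against buffer, because the benefit varies. Digest more until the reading plateaus, and blot wild-type lysate to confirm your target survives. Only then investigate the reader or set a detection limit.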